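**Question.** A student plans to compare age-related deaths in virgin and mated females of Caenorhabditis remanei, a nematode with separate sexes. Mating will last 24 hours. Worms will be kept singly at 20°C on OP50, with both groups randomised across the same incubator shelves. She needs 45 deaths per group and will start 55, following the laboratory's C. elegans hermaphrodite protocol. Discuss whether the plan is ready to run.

**Model answer.** Temperature gradients often confound lifespan assays, but randomising the shelves deals with that.

Her allowance of ten spare animals, however, was set for a different organism. A rule tuned to one system silently assumes that system's behaviour, and pulls predictions towards it. Polymer chemists meet this when they infer the crystal form of plasticised poly(lactic acid) from the pure polymer's temperature rules. The additive lets a different form grow, so they use the wrong reference value and overstate crystallinity.

Her "pure polymer" is the self-fertile hermaphrodite, with losses below 10%. True females may lose far more, leaving too few deaths to reveal a real effect of mating.

In spermless C. elegans, vulval rupture can remove over half of virgins, whereas drying on the wall takes about 1%. One day's mating nearly eliminates rupture, but about half can then be lost to larvae hatching inside them. Findings are mixed across laboratories even in that species, so for C. remanei this is only a suspicion.

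She should first follow a pilot of both groups to the end of life, classifying every loss. Meanwhile she should budget for 40–45% retention, or about 110 per group plus extras for failed matings, and then revise that number from the pilot.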